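A microbiologist studying honey would naturally assume that whatever antibacterial activity disappears with catalase, a peroxide-destroying enzyme, was due to the honey's peroxide. Yet catalase can also weaken methylglyoxal, another antibacterial ingredient, by a route that remains unclear. Peroxide then receives more credit than it has earned.

Plant scientists meet something similar with streptomycin, which they use to halt protein synthesis in chloroplasts. It also slows the removal of a protective pigment, apparently indirectly, although the enzyme responsible is made elsewhere. Both reagents reach further than their reputations suggest.

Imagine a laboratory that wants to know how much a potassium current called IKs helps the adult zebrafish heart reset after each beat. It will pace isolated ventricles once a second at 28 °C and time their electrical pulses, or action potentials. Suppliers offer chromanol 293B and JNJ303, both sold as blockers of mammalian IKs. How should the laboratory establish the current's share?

The risky step is letting a reagent's label identify the cause of a change. When several processes govern one measurement, the difference between treated and untreated samples includes every process disturbed. Pulse length stands where bacterial growth stood in the honey assay, and any additional slowing would be added to the share of IKs.

No analogy can say which drug misleads, but JNJ303 appears to. Halving the zebrafish channel's current takes more than 100 µM, yet just 10 µM lengthens the pulse by about a sixth, probably through another, unknown target.

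The laboratory should start with 100 µM chromanol and ask two questions. Does the late downstroke, between 25% and 80% recovery, take longer? Does the drug's effect grow after 30 minutes in 10 µM E4031, which removes a partner current, IKr? On limited evidence, chromanol meets both conditions and JNJ303 detectably meets neither. Credit IKs only when both answers are yes.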